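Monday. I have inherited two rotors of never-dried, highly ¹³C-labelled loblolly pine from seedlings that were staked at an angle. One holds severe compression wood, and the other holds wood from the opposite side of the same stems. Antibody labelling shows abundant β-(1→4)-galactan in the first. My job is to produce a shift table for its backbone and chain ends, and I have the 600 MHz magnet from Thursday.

My instinct is to run fast-recycled direct-polarisation INADEQUATE, but that relies on galactan moving freely, as it does in primary walls. Compression wood holds little water even when fresh, and its galactan is fairly immobile and disordered. I would get broad fragments tangled with cellulose, and humidifying is unlikely to rescue them.

I should instead let spin diffusion reveal each residue from its distinctive C4. I will run cross-polarisation proton-driven spin diffusion on both rotors, with 12 kHz spinning, 1 ms ramped contact and a 2 s recycle delay. Mixing needs to be 30 ms, since 400 ms would draw in neighbouring polymers.

After identical processing, I will take slices at 78.5 ppm for the backbone and 69.5 ppm for the ends, then calculate compression − k × opposite. I will set k from cellulose at 89 ppm, vary it, and discard peaks that wander. Each difference should show a whole galactose pattern. Opposite wood has some galactan too, so my table will list shifts without amounts.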